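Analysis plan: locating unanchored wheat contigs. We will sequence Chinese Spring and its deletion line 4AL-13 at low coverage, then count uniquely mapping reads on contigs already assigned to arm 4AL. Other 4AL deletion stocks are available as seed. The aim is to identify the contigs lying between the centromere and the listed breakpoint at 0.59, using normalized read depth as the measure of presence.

Normal depth in 4AL-13 cannot establish a proximal position, because this line also carries sequence from near the arm's tip. We will therefore sequence the other deletion stocks alongside it, including euploid, 4A nulli-tetrasomic and arm-specific controls. Breakpoints will be ranked so that the sets of retained contigs nest, since published fraction lengths put several in the wrong order. Contigs covered in 4AL-13 but missing from less deleted stocks, where reranking cannot resolve the conflict, will be binned separately using those stocks. A proximal assignment will require coverage in 4AL-13 and all stocks with more distal breaks.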